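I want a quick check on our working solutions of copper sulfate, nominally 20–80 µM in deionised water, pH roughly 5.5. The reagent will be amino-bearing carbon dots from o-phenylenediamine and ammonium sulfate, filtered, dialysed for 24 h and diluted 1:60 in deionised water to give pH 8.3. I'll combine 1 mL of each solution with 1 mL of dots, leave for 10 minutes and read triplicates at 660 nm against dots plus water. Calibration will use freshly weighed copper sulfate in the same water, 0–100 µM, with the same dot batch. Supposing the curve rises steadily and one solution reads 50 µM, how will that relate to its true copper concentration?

Copper binding to amino groups depends on pH, so an unbuffered reagent could respond differently to samples of differing acidity. Here, however, samples and standards are the same salt in the same water. A pH of 5.5 represents only about 3 µM free acid, and dissolved carbon dioxide should be similar in both. The mixture may fall below pH 8.3 as copper binds or hydrolyses, but equal copper concentrations will cause equal shifts, which the calibration already includes.

Copper could also form some hydroxide on meeting the mildly alkaline dots. That might bend the curve, but it affects standards and samples alike over the same ten minutes. In the working solutions themselves, 20–80 µM copper remains soluble at pH 5.5.

A reading of 50 µM on a steadily rising curve should therefore mean a true concentration of about 50 µM, within ordinary pipetting and calibration error. No twofold correction is needed provided the standards are plotted at their concentrations before mixing with the dots.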